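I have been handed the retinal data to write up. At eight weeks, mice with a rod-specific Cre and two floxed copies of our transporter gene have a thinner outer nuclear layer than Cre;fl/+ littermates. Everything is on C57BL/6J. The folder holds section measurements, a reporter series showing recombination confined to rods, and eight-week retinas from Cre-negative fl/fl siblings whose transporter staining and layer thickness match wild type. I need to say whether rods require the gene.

Most people would start by comparing Cre;fl/fl with Cre;fl/+, and so will I. That comparison misleads when the loxP insertions themselves disable the gene, making homozygotes deficient everywhere. Here, the fl/fl siblings without Cre have normal protein and anatomy in the same tissue, at the same age and on the same background, so that explanation is excluded.

I will compare thickness at matched retinal positions, treating each mouse as one replicate, and include the sibling and reporter images. I can write that the data support a requirement in rods, with no further breeding.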